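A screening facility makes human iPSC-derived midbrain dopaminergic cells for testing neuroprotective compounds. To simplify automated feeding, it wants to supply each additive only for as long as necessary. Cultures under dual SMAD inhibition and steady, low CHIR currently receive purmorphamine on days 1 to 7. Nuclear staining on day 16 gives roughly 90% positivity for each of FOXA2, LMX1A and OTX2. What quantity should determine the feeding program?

Choose the purmorphamine stopping day, t, to maximize Q(t) = EN1/LMX1A double-positive nuclei / all nuclei, while preserving FOXA2 and OTX2.

To see why, write Q(t) = L(t) × E(t), where L is the LMX1A-positive fraction and E is the share of those cells expressing EN1. Like FOXA2 and OTX2, L plateaus before midbrain identity is complete. Continued Hedgehog stimulation can still raise E substantially, so Q can climb while all three routine counts stay flat. Because evidence is sparse, compare day 7 withdrawal with continuous treatment in at least three otherwise identical differentiations, all harvested on day 16.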